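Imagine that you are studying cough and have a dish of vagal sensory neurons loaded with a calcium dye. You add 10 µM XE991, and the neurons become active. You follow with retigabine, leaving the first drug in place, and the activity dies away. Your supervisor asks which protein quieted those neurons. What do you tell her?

Before answering "something besides Kv7," ask how much current you actually blocked. At this concentration, Kv7.4 is largely silenced and retigabine barely helps. Channels containing Kv7.5 retain roughly half their current. Double that half and you are back at baseline. Boost it further and you overshoot. So identify the subunits by quantitative PCR, and clamp the neurons to measure current before drugs, with blocker, and with both. Invoke another target when quieting survives demonstrably near-total block. The literature here is inconsistent, so verify this in your own dish.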